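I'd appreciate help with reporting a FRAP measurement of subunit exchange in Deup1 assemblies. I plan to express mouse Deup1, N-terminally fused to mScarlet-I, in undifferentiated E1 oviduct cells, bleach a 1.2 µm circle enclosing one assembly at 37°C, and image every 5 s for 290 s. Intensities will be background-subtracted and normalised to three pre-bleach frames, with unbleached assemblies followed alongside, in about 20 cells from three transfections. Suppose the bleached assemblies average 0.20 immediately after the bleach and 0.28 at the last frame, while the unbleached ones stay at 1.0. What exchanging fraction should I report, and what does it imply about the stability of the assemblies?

The first post-bleach value is 0.20, so recovery has to be measured against the 0.80 of signal that you actually removed. The exchanging fraction is (0.28 − 0.20)/(1.00 − 0.20) = 0.10, or 10%. The unbleached assemblies stay at 1.0, so no correction for fading during imaging is needed. Because the circle encloses a whole assembly, the recovery reflects exchange with the surrounding pool and does not measure rearrangement within the structure.

What you are following is a fusion protein, so could the tag be responsible for such low turnover? It would have to lock together subunits that otherwise exchange freely. That is a real possibility with fluorescent proteins that oligomerise, but mScarlet-I is an engineered monomer with little tendency to self-associate, whereas Deup1 has extensive coiled coils that can readily account for stable packing. If a bulky N-terminal tag obstructed those contacts, it would more likely loosen the assembly and increase exchange. A modest effect on the exact rate is possible, but nothing here suggests that the tag has turned a dynamic structure into a nearly static one, and naming the construct in your report is sufficient.

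Report an exchanging fraction of about 10% over 290 s, with about 90% not exchanging in that time. Calculate it for each cell and show the three transfection means with their spread. Keep the time window attached to the figure, since it is a final mobile fraction only if the curve has levelled off, and slower exchange over hours would lie beyond this recording.

The result indicates that mScarlet-I–Deup1 forms stable assemblies in undifferentiated E1 cells, with most subunits staying in place for at least five minutes. That is the behaviour of a persistent scaffold, as a rapidly exchanging liquid droplet would typically regain much of its fluorescence within seconds to a few minutes.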